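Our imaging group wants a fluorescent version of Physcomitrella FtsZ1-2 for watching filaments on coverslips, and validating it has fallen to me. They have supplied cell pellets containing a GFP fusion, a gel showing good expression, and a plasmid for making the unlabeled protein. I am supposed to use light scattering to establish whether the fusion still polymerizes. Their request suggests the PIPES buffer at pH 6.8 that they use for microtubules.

At pH 6.8 even unlabeled moss FtsZ1-2 aggregates, so I could wrongly blame GFP or mistake clumps for polymers. More salt would be no rescue, because raising KCl also precipitates this protein.

I will therefore lyse and purify both versions in 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol. The comparison itself belongs in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. I must titrate with KOH, as sodium is inhibitory.

What little is known about these assay conditions concerns tag-free protein, and a fusion may behave differently. Before committing all the pellets, I will make a small batch, centrifuge it in assay buffer, and check the supernatant for protein and fluorescence.

Then each version gets tested at 7.5 µM and 25 °C, with and without 5 mM GTP, reading at 350 nm and allowing for a lag. I will accept the fusion only if electron microscopy also shows GTP-dependent filaments. The imaging group should know that kinetics at this pH may not be physiological.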